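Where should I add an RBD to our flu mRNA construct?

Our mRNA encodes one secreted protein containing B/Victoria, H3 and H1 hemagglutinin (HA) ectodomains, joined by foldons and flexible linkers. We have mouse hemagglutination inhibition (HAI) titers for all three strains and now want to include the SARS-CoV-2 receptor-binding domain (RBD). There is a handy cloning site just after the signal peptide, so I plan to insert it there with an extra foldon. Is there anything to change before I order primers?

Put the RBD at the C-terminus and leave B HA directly after the signal peptide. Your chain should run B, H3, H1, RBD.

Your cloning site would place a whole domain ahead of B HA, which can lower B titers even with long linkers and foldons on both sides. The H3 response can suffer too, although its immediate neighbors stay the same. B HA may need a free, correctly processed N-terminus to fold and trimerize, but that explanation is untested. Expect similar RBD-binding IgG from either end, so you have little to gain by putting the RBD first.

With the order settled, proceed as follows.

1. Keep the whole HA ectodomains, and join each pair of antigens with a foldon flanked by glycine-rich linkers. You will have three foldons, which is workable.
2. Default to a long linker, such as 37 residues, after each foldon. Its advantage is uncertain and matters much less than order.
3. Transfect cells and confirm that the full-length protein reaches the medium.
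4. Immunize mice with the new construct alongside your existing fusion. Measure HAI against all three strains, plus RBD-binding IgG.
5. For each strain, calculate d as the candidate's mean log2 titer minus the control's. The geometric mean titer ratio is 2^d, so d = −1 means half the titer. If the confidence limits for d are L and U, report 2^L to 2^U.
6. If the addition costs potency, keep your original fusion and co-formulate a second mRNA encoding the RBD, starting with equal masses.

The evidence for this order is limited to mice and one B/Victoria strain. It cannot tell you how large a penalty your strain would suffer, so keep the concurrent control even if secretion looks excellent.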